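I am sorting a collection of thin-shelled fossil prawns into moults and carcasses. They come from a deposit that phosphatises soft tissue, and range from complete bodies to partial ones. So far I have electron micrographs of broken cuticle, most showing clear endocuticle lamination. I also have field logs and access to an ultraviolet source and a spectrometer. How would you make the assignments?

Base them on muscle in the whole specimen. Reading lamination as a sign of death comes from thick-shelled lobsters, whereas a prawn moult can preserve it down to the fine inner laminae. On its own it means "indeterminate", and even "probable carcass" claims too much.

1. Find out whether comparable specimens from the same beds routinely contain muscle. This matters most, because absence is informative only where muscle is expected.

2. Go over each body under visible light and 365 nm ultraviolet, which also reveals nearly transparent moults. Cuticle and muscle both luminesce, so a glow settles nothing.

3. On specimens that look empty, collect emission spectra through a 410 nm long-pass filter from several spots of about one square millimetre. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your deposit. Muscle may add a broad band at 500–700 nm, but confirm that locally. A moult should match cuticle at every spot.

4. Note what has come apart. An absent carapace with articulated sternum, limbs and pleon suggests moulting. Decay usually loosens the carapace and then detaches the whole cephalothorax from the pleon. Exposed corpses can lose carapaces too, so check your logs for quiet water and rapid covering by sediment or mats.

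5. Assign "carcass" if there is muscle. Assign "moult" if a well-exposed body lacks the expected muscle, most securely when the carapace is selectively missing. Leave everything else indeterminate, and write down the evidence for each decision.

The evidence on prawn lamination is slim, so test any cuticle feature against these independently sorted groups before using it. Avoid judging thinning or abrasion from your fractures, where layers split and inner and outer faces are easily confused. If muscle proves rare, you have only disarticulation and depositional context, and more specimens must remain unassigned.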